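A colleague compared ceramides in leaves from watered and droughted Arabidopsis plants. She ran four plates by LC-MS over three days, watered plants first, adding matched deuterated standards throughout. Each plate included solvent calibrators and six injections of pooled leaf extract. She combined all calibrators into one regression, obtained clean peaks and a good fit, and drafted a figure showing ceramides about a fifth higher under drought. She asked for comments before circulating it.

The figure should wait, because treatment is confounded with injection time. A ceramide's response relative to its labelled partner can shift during a long run, and a slope rising by a fifth would produce this entire effect. Merging the calibrators just averages the slopes and leaves the trend in the samples.

She should make four separate fits of area ratio against concentration, weighted by inverse concentration. Each needs r² above 0.99 and six or more standards within 25% of nominal. The essential change is to subtract the intercept and divide by the slope of whichever passing curve ran closest to each extract.

Next, she should graph the slopes and pooled extract results over time. The pool never changes, so a climb under the merged fit points to the measurement. After local calibration it should be flat, free of jumps, and have a coefficient of variation within 25%. If slopes and pool were stable all along, her regression stands. If doubt remains, she should reinject both treatments in alternating replicates beside fresh calibrators, and randomise future runs.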